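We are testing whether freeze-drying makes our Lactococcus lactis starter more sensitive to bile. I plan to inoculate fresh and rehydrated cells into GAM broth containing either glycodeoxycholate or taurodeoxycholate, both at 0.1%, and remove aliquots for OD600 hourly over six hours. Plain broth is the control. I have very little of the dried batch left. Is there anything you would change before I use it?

Yes, halve the glycodeoxycholate to 0.05%. With 0.1%, GAM cultures may start out liquid and then congeal, ending your time course and wasting the powder. Blank subtraction cannot repair readings from a thickened tube. Taurodeoxycholate can remain at 0.1%, since it stays usable despite having the same bile acid core.

This behavior is sparsely documented, so first spend six hours checking that tubes with and without fresh cells pour and pipette at every hour. If any thicken, go lower and recheck. Then use identical concentrations for the fresh and dried cells.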